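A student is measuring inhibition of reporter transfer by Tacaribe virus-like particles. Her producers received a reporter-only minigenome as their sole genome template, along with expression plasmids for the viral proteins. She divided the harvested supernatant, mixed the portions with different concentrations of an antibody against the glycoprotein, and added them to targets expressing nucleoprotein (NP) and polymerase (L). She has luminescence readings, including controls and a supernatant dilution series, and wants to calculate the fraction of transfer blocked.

Light in this assay arises when a particle enters a cell and its minigenome is copied and expressed. Let N be the number of functional particles added, e the fraction that normally enters, and g the light produced per entry. With background B, the control signal in the proportional range is

S₀ = B + N × e × g.

If an inhibitor leaves a fraction f of entry intact, and the light per entry becomes g′, then

S = B + N × e × f × g′.

Subtracting background and dividing gives

(S − B) / (S₀ − B) = f × g′/g.

The choice of targets matters when the inhibitor affects g′/g. A defective genome delivered alongside the minigenome probably does so by competing for NP and L. Extra helpers can then hide its interference, which is why untransfected targets are preferred for that question.

This student's producers had only one genome template, and her inhibitor acts on the outside of particles from a common stock. There is no competition for the helpers to relieve. Thus g′ equals g, the helper boost cancels, and her usual targets are appropriate. She can proceed as follows.

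1. Estimate B from targets given supernatant from producers lacking L.
2. Confirm from the dilution series that the working dose is well above B and that corrected signal is proportional to input. The equations assume this and fail at a plateau.
3. Take S₀ from wells without antibody, and check that an irrelevant antibody gives a similar value.
4. Calculate f = (S − B) / (S₀ − B) at each concentration, using targets from the same transfection.
5. Report the percentage blocked as 100 × (1 − f), plot it against antibody concentration, and estimate uncertainty from independent repeats.

The resulting curve can be read as an ordinary neutralization curve.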